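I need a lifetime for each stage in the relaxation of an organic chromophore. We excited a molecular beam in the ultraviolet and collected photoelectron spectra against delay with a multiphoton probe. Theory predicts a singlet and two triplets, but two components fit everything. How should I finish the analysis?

Usually one calls the absent state too brief to accumulate, but it could be slow and invisible. Ionization tends to preserve the hole, so a deep hole may require a cation state beyond your probe's reach. For every state, especially triplets without low-lying singlet counterparts, remove the excited electron to identify that cation state. Subtract their energy gap, at the excited state's geometry, from your total probe energy. A negative or marginal answer suggests a blind spot. Test it with extreme-ultraviolet probing or transient absorption at the same pump wavelength.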